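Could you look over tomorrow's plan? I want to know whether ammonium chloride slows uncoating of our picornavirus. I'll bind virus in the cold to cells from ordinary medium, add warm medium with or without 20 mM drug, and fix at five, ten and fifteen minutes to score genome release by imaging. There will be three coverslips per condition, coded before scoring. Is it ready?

Whenever a drug stays on until the measurement, I ask how long the cells have lived with it, because an established challenge can act more weakly than a new one. Ammonium chloride left on for a whole picornavirus cycle can give normal yields, even though a first dose during exponential growth sharply reduces them. Such a result can't show that acidification is dispensable.

For that problem to arise, exposure must precede the step being tested. Your cells first meet the drug at warming, just as entry starts, and you score within minutes. This is already an acute test of the step you care about.

Go ahead as written. Warm both groups identically, fix on time, and compare the fraction of genomes released at each point.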